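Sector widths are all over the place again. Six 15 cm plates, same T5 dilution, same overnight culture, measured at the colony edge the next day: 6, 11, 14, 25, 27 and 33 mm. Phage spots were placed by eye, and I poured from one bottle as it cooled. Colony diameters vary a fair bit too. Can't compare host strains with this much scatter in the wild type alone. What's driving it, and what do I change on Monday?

My best bet is spot placement, compounded by uneven agar. Distance sets when the front meets the phage and how far the sector can widen, while the varying diameters suggest the plates also differ in swimming speed.

Check your existing plates or photos by plotting width against spot distance and colony radius. Six points will only give a hint, so fix both on Monday:

1. Put a printed template under each dish, with the phage a fixed distance from the centre, say 10 mm. Use 2 µL for each inoculum, at consistent depth and timing, and let drops absorb before moving plates.

2. Hold the fully melted agar in a 50 °C bath, mix, and pipette 60 mL per dish on a level bench. Set unstacked and dry for identical times, since moisture strongly affects swimming.

3. Incubate in one layer in a humid box, with positions randomised.

4. Measure width at a fixed radius that every colony reaches, or use sector angle if the sides are straight. Measuring at the edge catches sectors at different stages. They widen at first, but can later narrow as unconsumed attractant draws the flanks inward, so check your biggest colonies for inward curving.

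Run six wild-type plates first. If diameters tighten but sectors don't, look for phage drops spreading on wet agar. If some scatter remains, compare each strain with wild type from the same pour, across three separate days.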